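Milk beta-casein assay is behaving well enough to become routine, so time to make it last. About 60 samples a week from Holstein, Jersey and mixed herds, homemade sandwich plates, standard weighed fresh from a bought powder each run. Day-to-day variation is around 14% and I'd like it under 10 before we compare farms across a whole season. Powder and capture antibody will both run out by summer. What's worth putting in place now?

Stop weighing the standard each run, as that's probably your largest avoidable error. Make one master stock at about 1 mg/mL, assign its concentration by amino acid analysis or A280 with a purity check, and freeze two years' worth of single-use aliquots in low-bind tubes at −80 °C.

Buy enough powder and capture antibody now for the season and beyond, one lot each, and check your detector supply. Compare old and new reagents on 20 to 30 milks over three runs, changing one at a time, and ideally switch before the season starts.

Include milks of known genotype. A1, A2 and B variant frequencies differ between Holsteins and Jerseys, so a sandwich that reads them unequally could create a false farm difference. Check recovery and parallelism across variants before committing to the bulk order. Judge recovery against HPLC or purified variants of known concentration, because a constant bias still gives parallel curves.

Freeze low, middle and high milk controls too, then dilute them afresh and chart them for every plate. Standardise coating, incubation temperature and development time, and make the large dilutions in steps using at least 20 µL. Warm and mix milk consistently before skimming, because beta-casein leaves micelles in the cold.

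Reassess after ten runs. If variation still exceeds 10%, compare independent dilutions with replicate wells to separate dilution error from plate error. During the season, spread farms across plates so that drift affects them equally.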